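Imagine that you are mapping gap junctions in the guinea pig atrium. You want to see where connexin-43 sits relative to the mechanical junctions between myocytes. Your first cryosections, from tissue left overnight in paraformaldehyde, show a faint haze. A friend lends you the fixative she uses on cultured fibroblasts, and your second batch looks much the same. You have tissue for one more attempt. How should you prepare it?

Read the ingredients on her bottle. Suppose it holds glyoxal, ethanol and acetic acid, a common mixture for cells. You might conclude that glyoxal is no better than paraformaldehyde, but two poor preparations can tie. In mouse heart, a little acetic acid can cancel glyoxal's whole advantage at the junctions, and harsher mixtures also shrink the fibers.

So your starting point is 3% glyoxal in PBS and nothing else. Multiply the final volume by three and divide by the stock percentage. For 20 mL, that gives 1.5 mL of 40% stock, with 18.5 mL PBS. Fix overnight at 4°C. Its light crosslinking probably leaves more epitopes within the antibody's reach.

Support for this is limited even in mice, so make your guinea pig tissue settle it. Divide it among plain glyoxal, glyoxal with 0.8% acetic acid, glyoxal with 20% ethanol, and paraformaldehyde for both 15 minutes and overnight. Overnight paraformaldehyde alone is too easy to beat. Stain everything together, draw intensity profiles across junctions, and divide peaks by valleys. An additive stays only if it helps.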